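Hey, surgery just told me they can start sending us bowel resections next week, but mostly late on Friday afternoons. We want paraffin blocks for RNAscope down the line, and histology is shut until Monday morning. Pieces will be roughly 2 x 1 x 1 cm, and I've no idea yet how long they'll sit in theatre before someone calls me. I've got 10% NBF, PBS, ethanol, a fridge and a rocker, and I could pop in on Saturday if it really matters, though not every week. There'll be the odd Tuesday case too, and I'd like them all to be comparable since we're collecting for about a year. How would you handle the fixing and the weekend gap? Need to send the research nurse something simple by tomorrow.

I'd fix everything for about 72 hours in NBF at room temperature, so Friday cases go to histology on Monday and Tuesday cases on Friday, with no Saturday visits. That exceeds ACD's recommended 16 to 32 hours, so you may need longer retrieval, but it keeps cases comparable. Check that histology can process and embed the Friday deliveries without extra formalin time.

For the nurse:

1. Call me when removal is close, and record the time the specimen comes out.
2. Once pathology releases the research piece, put it in at least 40 mL of 10% NBF, ideally within 30 minutes.
3. If delayed, refrigerate it on saline-dampened gauze.
4. Label the pot with the study ID and time into formalin, and leave it at room temperature.

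Leave prefilled pots in theatre. The same day, cut each piece into full thickness slices 3 to 4 mm thick and rock them in fresh NBF, since mucosa deteriorates quickly.

Split your first case, fixing half for 24 hours and half for 72, then compare PPIB, POLR2A and dapB at 15 and 30 minutes of retrieval. That's worth one Saturday. If 72 hours loses too much signal, switch everyone to 24 hours followed by cold 70% ethanol, and arrange a Saturday rota.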